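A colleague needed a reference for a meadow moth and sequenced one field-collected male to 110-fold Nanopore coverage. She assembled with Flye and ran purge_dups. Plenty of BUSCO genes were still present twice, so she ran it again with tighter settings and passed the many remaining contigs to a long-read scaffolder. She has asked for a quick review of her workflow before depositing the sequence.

Reads from an outbred diploid come from two haplotypes, and where these differ strongly, the assembler builds both and breaks contigs at the forks. Her second purge and scaffolding only trim and link those pieces. Withholding one haplotype's reads would let Flye build through many of the breaks.

I recommend returning to the unpurged draft and its list of flagged haplotigs. She should place the reads with LAST and last-split, leaving the haplotigs in the target so that both alleles compete. Reads assigned to haplotigs are dropped, and everything else, aligned or not, goes into a new Flye run. She should repeat this cycle until purge_dups flags nothing, saving each assembly. Cutoffs need resetting every time, because filtered loci sit near half depth even when represented once.

The version to polish and deposit is whichever best combines long contigs with few duplicated BUSCOs while preserving completeness. An intermediate round may win. This approach has not been benchmarked against scaffolding, so she should keep her once-purged and scaffolded versions for comparison.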